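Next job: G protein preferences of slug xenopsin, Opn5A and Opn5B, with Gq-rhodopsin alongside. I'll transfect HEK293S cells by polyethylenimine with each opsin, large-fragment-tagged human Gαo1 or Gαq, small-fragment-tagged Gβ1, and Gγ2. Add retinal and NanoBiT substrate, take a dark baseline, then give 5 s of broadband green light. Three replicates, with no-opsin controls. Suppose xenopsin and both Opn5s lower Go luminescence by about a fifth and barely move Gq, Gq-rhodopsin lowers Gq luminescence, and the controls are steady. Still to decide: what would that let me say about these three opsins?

With the large fragment on Gα and the small one on Gβ, luminescence falls when the heterotrimer dissociates, so a light-triggered drop means activation. A fifth is a credible response, since only part of the tagged pool dissociates. Steady no-opsin controls exclude a direct effect of the flash or substrate decay.

Could the flat Gq traces just mean that the sensor doesn't work? Gq-rhodopsin answers that, because it drives the same human Gαq construct under the same conditions. Poor opsin expression or a poor match to green light doesn't explain them either, since each opsin responds well enough to activate Go. The comparison that counts is Go against Gq within each opsin, as amplitudes between opsins also depend on expression and absorption.

I can say that xenopsin, Opn5A and Opn5B form light-responsive pigments that activate Go and prefer it to Gq in this HEK293S assay, with little or no detectable Gq activation. That makes Go a good candidate partner to look for in the slug's photoreceptors.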